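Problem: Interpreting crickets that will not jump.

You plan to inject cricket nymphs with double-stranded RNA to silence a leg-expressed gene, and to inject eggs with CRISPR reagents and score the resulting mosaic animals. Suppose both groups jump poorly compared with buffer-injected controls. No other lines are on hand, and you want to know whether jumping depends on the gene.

Poor jumping reflects everything an injection does, including any unintended harm. In Drosophila, strong silencing and body-tissue CRISPR against pkm both trap adults in food, though flies inheriting the disabled gene escape this. If that carries over to crickets, your matching results would suggest a false requirement.

Breed two independent, sequence-confirmed null lines, which lack any working copy, and score them alongside the injected groups under identical conditions. If they jump normally, give them each reagent and compare with untreated siblings. A persisting defect is an artifact. Claim a requirement only if the nulls themselves jump poorly.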